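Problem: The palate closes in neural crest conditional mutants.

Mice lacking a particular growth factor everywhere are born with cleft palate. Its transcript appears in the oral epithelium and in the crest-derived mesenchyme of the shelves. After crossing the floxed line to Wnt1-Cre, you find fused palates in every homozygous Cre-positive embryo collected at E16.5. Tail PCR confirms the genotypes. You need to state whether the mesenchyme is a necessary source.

Deletion efficiency belongs to each pairing of driver and allele, however early or well established the driver is. Cells that keep the gene can secrete enough factor to hide a cleft, and tail genotyping cannot tell you how many remain in the shelves.

Sort shelf mesenchyme during outgrowth, around E12.5 to E13.5, and determine the deleted allele fraction, p, by quantitative PCR. The share of null cells lies between max(0, 2p − 1) and p. At p = 0.8, therefore, 20–40% of cells retain a working copy. If deletion is partial, consider flox/null embryos.

Next, use an independent crest driver such as Sox10-Cre, including Cre-only animals. Its later start does not prevent it from exposing a defect. Examine shelf growth, elevation and fusion, and count affected embryos. Findings on driver disagreement are inconsistent across groups, so verify this in your colony.

Meanwhile, report that Wnt1-Cre mutants had no detectable cleft at E16.5 and that a mesenchymal requirement is not excluded. "Dispensable" needs timely, nearly complete loss, ideally with both drivers agreeing.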